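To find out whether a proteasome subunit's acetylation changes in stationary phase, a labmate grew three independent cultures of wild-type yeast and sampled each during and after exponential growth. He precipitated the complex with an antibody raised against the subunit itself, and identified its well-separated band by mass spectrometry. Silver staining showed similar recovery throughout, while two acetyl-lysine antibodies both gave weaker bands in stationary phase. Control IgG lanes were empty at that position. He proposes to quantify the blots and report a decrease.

His reading is sound, and he should go ahead. A weak acetylation signal can mislead when the protein being measured carries a terminal tag, because the tag may suppress the modification. In that case, one recovers the untagged protein through a partner in its complex. Here the cells are wild type and the antibody binds the subunit itself, so he is already measuring the native protein. There is no reason to build a new strain or change the purification.

The remaining work is ordinary quantification.

1. Select unsaturated images of the blots and the stain. Use a dilution series of one eluate to confirm that the bands lie in the linear range, which is narrow for silver.
2. Measure the identified band in every lane, subtracting local background in the same way each time.
3. Divide each acetyl signal by the amount of that subunit recovered in the same eluate. Recovery looks similar, but small differences still belong in the calculation.
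4. For each culture, divide the stationary-phase ratio by the exponential-phase ratio. A value below one means less signal per unit protein after growth stops.
5. Show all three values with their average and spread. The cultures are the replicates, so extra exposures of a membrane do not add to the count.
6. Present the two antibodies separately, since they recognize different sites, and include the IgG lanes in the figure.

His controls already address the usual doubts. Mass spectrometry establishes the band's identity, the empty IgG lanes argue against background, and agreement between the antibodies makes a quirk of one reagent unlikely.

If the ratios bear out what he sees by eye, he can report that detectable acetylation of this subunit falls in stationary phase. He should describe it as a relative change, because these blots do not reveal which lysines are involved or what fraction of molecules is modified.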